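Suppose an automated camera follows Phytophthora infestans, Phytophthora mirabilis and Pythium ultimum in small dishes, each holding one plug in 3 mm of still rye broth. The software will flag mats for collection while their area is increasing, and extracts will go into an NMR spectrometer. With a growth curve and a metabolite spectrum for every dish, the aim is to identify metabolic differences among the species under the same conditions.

Each spectrum reflects both the species and its medium at harvest. Attributing differences to species therefore requires comparable media.

A dish with volume V and starting free amino acid concentration C₀ holds VC₀. After net uptake U, the fraction left is f = C/C₀ = 1 − U/(VC₀). Thus f depends on everything consumed so far, whereas the software asks only whether growth continues.

For these species in shallow rye broth, f is about one-half at 20% coverage and near zero at 80%, and biomass rises even afterward. Growth therefore cannot guarantee comparable media.

Coverage can still set the schedule. A circular mat covers (d/D)² of its dish, where d and D are their diameters, so 20% coverage means d ≈ 0.45D. Trigger collection there.

Since this only predicts f, measure it too. Deproteinize each dish's broth and an uninoculated reference with sulfosalicylic acid, then obtain C and C₀ on an amino acid analyzer. Neither an exact cutoff nor an advantage over size alone is established. Begin by accepting f from 0.4 to 0.7, and discard cultures below it.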